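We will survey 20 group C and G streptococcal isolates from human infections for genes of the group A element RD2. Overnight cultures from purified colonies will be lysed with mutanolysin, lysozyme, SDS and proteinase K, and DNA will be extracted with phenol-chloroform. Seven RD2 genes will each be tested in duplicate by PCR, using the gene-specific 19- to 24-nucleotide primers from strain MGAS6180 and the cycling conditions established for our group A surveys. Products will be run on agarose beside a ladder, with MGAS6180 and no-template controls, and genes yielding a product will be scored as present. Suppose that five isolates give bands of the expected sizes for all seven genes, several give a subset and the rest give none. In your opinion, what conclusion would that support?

An RD2-like element has to persist from the purified colony to the PCR tube in order to be counted. During overnight growth it is copied with the chromosome. As a mobile element it may occasionally excise and be lost from a daughter cell, but a false negative would require loss from nearly the whole population, which is implausible in one ordinary culture. Entry into stationary phase changes gene expression without removing the template. Mutanolysin and lysozyme then open the wall, SDS and proteinase K disable nucleases, and both integrated and excised copies are recovered.

In the reaction, each target meets primers designed for another species. Mismatches near a primer's 3′ end could hide a divergent allele, and the MGAS6180 control would not reveal that. However, elements recently exchanged among these closely related streptococci tend to be very similar in sequence, and five isolates amplifying at all seven loci show that the primers and conditions work outside group A. Divergence might explain an individual missing band, but it cannot undermine the positives. Chance products of the correct size at seven loci are not a credible alternative.

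Finally, each primer pair encounters only its own short stretch of DNA, whatever lies beside it. Seven genes occurring together are most simply explained by an RD2-like element, whereas a subset could belong to a partial, mosaic or related element.

The result would support the conclusion that RD2 genes occur in human group C and G isolates, with five of these 20 carrying all seven tested genes and probably an RD2-like element. The others are properly reported as having some or none of the genes detected with these primers. Linking PCR or sequencing would be needed only for further claims, such as an intact element, a particular deletion or a history of transfer. The survey stands as evidence that these genes are shared beyond group A.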